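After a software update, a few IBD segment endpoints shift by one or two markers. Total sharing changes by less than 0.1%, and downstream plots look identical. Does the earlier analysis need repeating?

No, the earlier analysis can stand. Segment endpoints are inherently uncertain by a few markers, so small shifts between versions are expected. With total sharing changing by less than 0.1% and identical plots, you have already made the comparison that matters.

Record which version produced the reported results. If you add samples later, call segments for the whole set with one version.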